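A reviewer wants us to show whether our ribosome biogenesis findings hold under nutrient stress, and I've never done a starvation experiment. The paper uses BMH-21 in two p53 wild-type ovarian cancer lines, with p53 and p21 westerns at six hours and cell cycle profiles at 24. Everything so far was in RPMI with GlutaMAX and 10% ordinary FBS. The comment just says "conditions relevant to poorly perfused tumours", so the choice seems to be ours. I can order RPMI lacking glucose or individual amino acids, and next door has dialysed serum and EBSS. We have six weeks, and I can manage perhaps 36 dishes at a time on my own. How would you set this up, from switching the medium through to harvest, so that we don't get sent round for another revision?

I'd compare complete RPMI (11 mM glucose, 2 mM glutamine), low glucose (1 mM) and low glutamine (0.1 mM), all with 10% dialysed serum and no GlutaMAX, which supplies glutamine. EBSS is too harsh here.

Seed for 30% confluence, wash twice with PBS next day and switch media. After 16 hours, refresh with vehicle or BMH-21. Two lines, three media and two treatments make 36 dishes across three harvests: westerns and 47S qPCR at six hours, and cell cycle at 24.

Pilot for a week, confirming stress with phospho-ACC and ATF4 and easing the restriction if viability falls below 80%. Low glutamine can blunt p53 induction, so test 1, 3 and 10 times your usual dose there, though rescue isn't assured. Then run three independent repeats at your usual dose, separately repeating any higher dose needed to lower 47S and raise p53.

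Plot against each medium's vehicle and complete-medium vehicle too, because starvation alone can shift 47S and arrest cells, which could masquerade as drug resistance.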